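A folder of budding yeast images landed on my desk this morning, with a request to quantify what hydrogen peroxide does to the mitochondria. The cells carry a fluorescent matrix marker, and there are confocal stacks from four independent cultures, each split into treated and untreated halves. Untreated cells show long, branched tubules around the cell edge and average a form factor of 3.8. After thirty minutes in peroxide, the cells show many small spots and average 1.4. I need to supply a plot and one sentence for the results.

The obvious move is to compare mean form factors and read the drop as fragmentation. Is there any reason to distrust that here? The calculation, perimeter²/(4π × area), causes trouble when the untreated mitochondria are already little spheres scoring about 1. In that case, a bud or constriction formed during division can push the number upward, and I would want sizes from electron microscopy before assigning a direction.

These yeast start with long, branched tubules at 3.8. Such shapes have a great deal of outline for their area, and breaking them into spots brings the score down toward 1. That is just what the numbers and pictures show, so I can proceed in the normal way.

I will confirm that the segmentation outlines follow the fluorescence, average the scores within each cell and then within each culture, and plot the four treated and untreated pairs. An example image from each condition will go alongside. My sentence will say that peroxide fragmented the tubular mitochondrial network, with mean form factor falling from 3.8 to 1.4.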